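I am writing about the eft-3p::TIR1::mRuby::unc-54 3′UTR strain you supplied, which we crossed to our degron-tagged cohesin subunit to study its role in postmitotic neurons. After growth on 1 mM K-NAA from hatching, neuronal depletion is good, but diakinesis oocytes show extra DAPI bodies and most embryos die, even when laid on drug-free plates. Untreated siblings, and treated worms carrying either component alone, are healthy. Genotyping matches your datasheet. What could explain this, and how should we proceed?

The likeliest explanation is cohesin depletion in the germline. Although described as somatic, eft-3p::TIR1 can deplete proteins there during prolonged treatment, probably through weak expression, even without visible mRuby. Loss of meiotic cohesion would explain both the extra DAPI bodies and the dead embryos, and your controls argue against drug toxicity or a faulty tag.

This does not happen in every setup, so confirm it by comparing the subunit's fluorescence or immunostaining in dissected treated and untreated gonads. Use tagged worms without TIR1 as the reference, since some degradation can occur without drug. If it is unchanged, consider depletion in early embryos from carried-over auxin, although that wouldn't explain the oocytes.

I would switch to neuronal TIR1, driven by rgef-1p or rab-3p, and check that germline signal persists. Start 1 mM K-NAA at L4, because treatment from hatching also hits dividing neuroblasts. Meanwhile, maintain your strain without drug and treat only the animals you will score, remembering that other tissues are depleted too.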